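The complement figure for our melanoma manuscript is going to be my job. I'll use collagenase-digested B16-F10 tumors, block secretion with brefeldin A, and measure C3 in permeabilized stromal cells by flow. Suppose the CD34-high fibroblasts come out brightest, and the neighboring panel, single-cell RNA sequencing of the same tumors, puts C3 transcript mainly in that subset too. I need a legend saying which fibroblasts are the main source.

When would I distrust a bright secreted protein in these cells? CXCL12 is the case I remember. CD34-low αSMA-low fibroblasts from this kind of digest stain strongly for it after permeabilization, although most of that signal is on their surface and the transcript is enriched in CD34-high cells. For that chemokine I'd stain an intact aliquot in parallel, and I'd want independent evidence before calling a mostly surface-stained population a producer.

For my figure, the independent evidence would be in the very next panel. C3 protein and C3 message both point to CD34-high fibroblasts in this model. Even if some of the protein were attached to the outside, those cells would still be the ones with the transcript, so locating it wouldn't change my conclusion. There's no reason to spend cells on an additional stain.

I'll run the ordinary permeabilized protocol with its background control and cite both panels. With that pattern, the legend will name CD34-high cells as the main source of C3 among the fibroblast subsets.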